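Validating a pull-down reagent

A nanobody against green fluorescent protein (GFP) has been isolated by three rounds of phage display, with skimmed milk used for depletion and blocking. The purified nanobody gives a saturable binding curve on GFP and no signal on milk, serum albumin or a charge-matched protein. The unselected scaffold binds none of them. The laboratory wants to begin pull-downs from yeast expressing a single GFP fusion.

The usual approach is to test unrelated proteins, which can miss cross-reactivity when the blocker contains a relative of the target. Lysozyme binders, for example, may recognise milk's α-lactalbumin despite depletion, so that protein needs its own titration. Here the target is GFP, which has no relative by sequence or fold among the principal milk proteins. Yeast supplies no GFP homologue either. The existing controls are therefore appropriate, and they support specific binding acquired during selection. Proceed with the pull-downs, including an untagged strain as the routine negative control.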